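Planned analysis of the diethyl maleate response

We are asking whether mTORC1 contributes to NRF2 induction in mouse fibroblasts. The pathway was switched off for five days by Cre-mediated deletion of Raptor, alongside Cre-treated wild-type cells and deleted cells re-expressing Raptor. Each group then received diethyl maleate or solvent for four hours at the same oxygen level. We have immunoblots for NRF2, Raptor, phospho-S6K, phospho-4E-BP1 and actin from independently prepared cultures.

The standard comparison between genotypes is appropriate. Doubt about the target arises when the claim depends on PP242, which can suppress NRF2 induction in HEK293T cells even though Torin1, rapamycin and starvation spare it. Reports on that probable off-target effect are inconsistent, so anyone using the compound should test it locally. Our cells received no kinase inhibitor, and re-expression controls for the specificity of the deletion. No additional inhibitor panel is needed.

We will first confirm that deletion removes Raptor and lowers both phosphorylation markers, and that re-expression restores them. We will then model NRF2/actin with terms for genotype, diethyl maleate and their interaction, treating culture preparation as a block. The interaction tests whether the rise over solvent differs between genotypes.

A smaller rise after deletion, restored by re-expression, will be reported as evidence that mTORC1 supports induction. Otherwise, we will report the estimate and the range of effects compatible with it. Conclusions will apply to prolonged mTORC1 loss in these fibroblasts, where the contribution could be indirect.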